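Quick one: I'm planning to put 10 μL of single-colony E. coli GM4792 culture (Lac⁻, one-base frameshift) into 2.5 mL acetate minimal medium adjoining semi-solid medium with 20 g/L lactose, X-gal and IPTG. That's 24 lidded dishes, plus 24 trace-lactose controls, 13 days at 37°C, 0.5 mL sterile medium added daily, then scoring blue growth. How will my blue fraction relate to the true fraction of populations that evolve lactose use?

My first thought is whether thirteen days of top-ups could let in a lactose-using contaminant. It would have to enter several dishes to shift the fraction much, and with lids, sterile medium and aseptic handling, that seems unlikely. Many airborne and skin bacteria also grow poorly on minimal medium. Meanwhile, acetate should support roughly 10⁸ to 10⁹ resident cells per dish, and a one-base frameshift can revert at very roughly 10⁻⁹ to 10⁻⁷ per division. I therefore expect real revertants to far outnumber intruders.

Could the parent itself look positive? Slight frameshift leakage might give a blue haze after so long with IPTG and X-gal, but I wouldn't expect dense, expanding blue growth. The trace-lactose dishes will show that background, although they may also contain revertants that have little lactose to grow on.

I expect your blue fraction to track the true fraction of populations that establish lactose use closely, probably with many or most high-lactose dishes positive and little substantial blue growth in the controls. A revertant arising in the last day or two could be missed, but I'd run it as planned.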